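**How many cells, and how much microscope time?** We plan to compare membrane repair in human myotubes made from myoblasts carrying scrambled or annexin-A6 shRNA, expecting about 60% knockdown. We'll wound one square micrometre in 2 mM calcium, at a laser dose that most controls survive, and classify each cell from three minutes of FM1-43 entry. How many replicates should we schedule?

**Best answer.** Most people would ask whether the laser will kill everything, but your controls tolerate that dose.

I'd look instead at how soon you stop watching. A reading taken partway through a process misses whatever goes wrong afterwards, however often you replicate it. In Hydra, wounds held open activate head-promoting Wnt genes even in a strain that never builds the extra head.

Your trace is the interim reading, and a surviving myotube is the completed job. Counting only blatant leaks may make the defect look too small. With partial knockdown, around half the traces can creep upwards or level off too high to classify, probably because depletion differs from cell to cell. Not every lab finds this, so compare traces with later fate in your first session.

Schedule about 100 cells per condition across five independent experiments, and book an hour beyond the last wound. Depleted myoblasts may fail to fuse, so test that beforehand and, if necessary, transduce about eight hours after starting differentiation. Use gridded glass, photograph each field, and number the targets and some unwounded neighbours, which should stay attached in both groups. Rephotograph one hour after wounding. Your main endpoint is missing wounded cells divided by all wounded cells, with repaired, unrepaired and undetermined traces reported alongside.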